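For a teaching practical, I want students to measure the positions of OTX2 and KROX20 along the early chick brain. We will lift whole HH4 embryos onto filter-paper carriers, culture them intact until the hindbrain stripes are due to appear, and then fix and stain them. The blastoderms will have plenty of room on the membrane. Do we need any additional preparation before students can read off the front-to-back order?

No, ordinary filter-paper culture is fine. Marker order becomes a concern when the node and streak are cut out of an anterior explant, leaving a slot into which the separated neural plate halves can fold backwards. Those preparations need their edges pushed together and a close barrier burned around them. Your embryos remain whole, so the neural plate develops as one piece and has no gap to fold into. Culture them as planned and have the students measure directly, expecting OTX2 in front of KROX20.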